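Dear colleague,

A faint line on a test strip is easily misread as a shortage of gold-labelled detector. Yet when one antibody does both detection and capture, adding detector can make the line fainter. It reaches the target first, and probably covers the sites that capture needs.

Chemists meet something similar when coupling a thiourea to a secondary amine with iodine. The base tetramethylpiperidine looks too bulky to interfere, but it attacks the reactive intermediate and diverts it into side products. In both cases, a supposed helper takes something that another participant needs.

Now to your plan.

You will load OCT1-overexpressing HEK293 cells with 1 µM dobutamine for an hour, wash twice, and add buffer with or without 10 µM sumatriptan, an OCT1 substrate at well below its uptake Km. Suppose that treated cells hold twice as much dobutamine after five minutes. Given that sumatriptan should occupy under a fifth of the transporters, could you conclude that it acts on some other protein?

Your two compounds share a carrier, and whenever a supply is shared, what one user takes is denied to the other. Sumatriptan resembles the detector, and OCT1 the sites that it covers. Unlike the detector, however, it is carried into a tiny compartment, where it can become far more concentrated than in your buffer. There it may obstruct dobutamine's exit, although that site is unproven. You could end up hunting for a second target that doesn't exist.

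So you couldn't draw that conclusion. With this pair, roughly doubled retention within two minutes is the expected result, and neither low outside occupancy nor a failure to inhibit uptake argues against it. The chemist can change bases, but sumatriptan is your subject, so test its route. Repeat the efflux in empty-vector cells, where an OCT1-dependent gap should shrink. Sample at zero, 30 seconds, and 2, 5 and 10 minutes, report treated-to-buffer ratios, and measure sumatriptan in the same lysates.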